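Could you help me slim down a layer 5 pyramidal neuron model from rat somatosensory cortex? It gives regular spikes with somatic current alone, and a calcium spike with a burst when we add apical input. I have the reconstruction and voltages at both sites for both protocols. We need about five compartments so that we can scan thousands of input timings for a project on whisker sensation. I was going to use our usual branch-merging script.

Your script may bring the apical spike zone so near the soma that calcium spikes and bursts fail. Purkinje models lose tonic firing when shortened, but yours could spike regularly and look healthy. Do not count on extra calcium conductance or dendritic load to compensate.

1. Retain the soma, merge the dendrites into three cylinders, and connect them through one narrow trunk with active dendritic membrane. The original distance to the calcium spike zone, probably several hundred micrometers, is a sensible first length.
2. Take the ratio of full to simplified dendritic area, and multiply dendritic capacitance, calcium shell depth and channel and transporter densities by it. Recompute it whenever the geometry changes.
3. Concentrate on trunk length, using your model's axial resistivity and both protocols. Failure to burst does not tell you which way to go, because overlong trunks fail too. Bracket your first guess on each side.
4. Confirm both voltage traces at several input timings before scanning. This construction comes from Purkinje modeling, so its success in your cell needs checking.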